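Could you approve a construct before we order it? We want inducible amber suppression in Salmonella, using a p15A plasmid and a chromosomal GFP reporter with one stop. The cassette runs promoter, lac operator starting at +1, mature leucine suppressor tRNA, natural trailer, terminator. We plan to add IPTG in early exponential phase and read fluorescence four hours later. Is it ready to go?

One of your control elements lies inside the transcribed region, so it becomes part of the product. When a molecule needs exact ends, such an addition makes its function depend on something trimming it off. Cells trim their own precursors well, but that is no guarantee for a precursor we have invented.

Your tRNA will start life with operator RNA on its 5′ end, and you are relying on RNase P to remove it. In E. coli, the transcribed operator of a lactate-responsive promoter abolishes a leucine suppressor's activity, for reasons still unknown. With your host and operator this is only a suspicion, but you could get dark cells at every IPTG dose and wrongly blame induction.

I would revise the order. Keep the operator where it is, and follow it with a hammerhead ribozyme that cleaves immediately before the tRNA's first nucleotide, which restores activity in the lactate system. Leave no spacer or cloning scar, make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and retain your trailer and terminator. A native tRNA leader is an untested substitute.

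Run the original and ribozyme versions with and without IPTG, alongside a constitutive suppressor to prove the reporter. If the extension is the obstacle, the active ribozyme should restore induced fluorescence and a catalytically dead one should not.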